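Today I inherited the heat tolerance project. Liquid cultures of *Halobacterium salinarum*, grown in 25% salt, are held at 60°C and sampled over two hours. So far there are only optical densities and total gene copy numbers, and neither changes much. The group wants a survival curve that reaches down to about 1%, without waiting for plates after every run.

The bottom of that curve decides the design. Propidium monoazide (PMA) can remove leaky cells from a qPCR count, but in this much salt a few percent of dead cells would pass as living. I would draw a resistant tail that does not exist.

Watering down the medium risks lysis, but these cells tolerate 2 M NaCl if sucrose supports them. There I can loosen the S-layer with EDTA, which seems to let the dye through. That and a long target should buy more than ten cycles of suppression. Dropping EDTA leaves about six, and a 100 bp product leaves about three, so neither is optional.

First I order primers spanning about 580 bp. On the day, I reserve aliquots for plating and live/dead microscopy, then ease each pellet into 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. I add 5 µl of 0.5 M EDTA made in that buffer. Ten minutes later, the unheated cells should be spherical, or I raise the EDTA. Heat-killed cells are round anyway and tell me nothing.

Next I make two 0.25 ml portions, one with 50 µM PMA. Both spend 10 minutes in darkness with an occasional shake, then 40 minutes gently shaking on ice in a 24-well plate, 0.5 cm from 470 nm LEDs inside a foil-lined box. I lyse 5 µl in 45 µl water, vortex for one minute and load 1 µl per 10 µl reaction.

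The dye-induced Ct increase is ΔCt, and efficient amplification makes the intact fraction roughly 2^−(ΔCt − live ΔCt). Live cells should barely shift, while cells given 70°C for 10 minutes must shift at least ten cycles. I will calibrate with 0, 25, 50, 75, 90, 99, 99.9 and 100% killed cells.

Early points get ranges, since 50% death is just one cycle. The reserved aliquots matter because the procedure is established for only one strain, fragile survivors might rupture, and dead but sealed cells count as alive.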